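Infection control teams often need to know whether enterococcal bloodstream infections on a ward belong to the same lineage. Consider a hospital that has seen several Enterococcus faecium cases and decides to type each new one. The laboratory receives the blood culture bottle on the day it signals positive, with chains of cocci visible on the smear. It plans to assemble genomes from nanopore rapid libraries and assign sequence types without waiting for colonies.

Because assembly needs depth, it is tempting to begin by removing the patient's cells. However, growth in the bottle has done most of the enrichment, and only about a third of the sequence is normally human. For a host fraction h, the greatest possible improvement is 1/(1−h), or around 1.6-fold. In exchange, depletion can give scanty, contaminated DNA that quickly inactivates pores. A longer run can make up for human reads, but it cannot make up for a dead flow cell.

1. Withdraw 1–1.5 mL of broth within about a day of the positive signal.
2. Process it directly with the QIAamp BiOstic Bacteremia kit, including the kit's pelleting, bead beating and inhibitor removal. Do not precede this with differential centrifugation, selective lysis or washing.
3. Determine concentration with a fluorometer and record both absorbance ratios. An acceptable A260/280 alone does not establish purity.
4. When A260/230 is under 2.2 or A260/280 is under 1.8, purify with 1.8× AMPure XP beads and measure again. Reject extracts that still fail, since one can damage the pores used by all.
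5. Prepare libraries with 200 ng per barcode and about 12 samples per MinION flow cell.
6. Sequence without adaptive sampling, whose early benefit is lost within hours. Remove reads that align to the human genome before assembly.
7. Calculate depth as enterococcal bases divided by genome size. Aim for 25× for resistance genes, and expect that fine strain comparisons may need more.

The purity thresholds are empirical, and experience covers few bottle types and depletion chemistries. Begin with several bottles and negative controls, following pore survival, measuring h and confirming species by routine culture. Reconsider depletion only if human DNA limits depth. In that event, divide samples between the two preparations, run them on separate flow cells, and judge by microbial bases per hour.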